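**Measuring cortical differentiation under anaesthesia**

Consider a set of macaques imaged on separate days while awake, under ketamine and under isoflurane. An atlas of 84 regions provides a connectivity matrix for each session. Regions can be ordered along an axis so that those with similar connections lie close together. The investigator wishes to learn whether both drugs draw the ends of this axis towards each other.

The answer can depend on how the affinity matrix is built before diffusion embedding. Density sets the fraction of each row retained, and the kernel scores similarity between rows. The familiar pairing of 10% density and normalized angle may leave a contraction undetected, making the drugs seem to act differently. Possibly it discards informative weak connections and flattens the remaining contrasts.

Good practice therefore names a primary pipeline in advance, for example cosine at 10%, and then evaluates both kernels at 10%, 50% and 90%. The normalization parameter alpha is far less influential and can stay at 0.5.

For each pipeline, verify that all affinity graphs are connected, increasing density throughout if they are not. Subtract the lowest principal gradient score from the highest, and compare states within that pipeline. Present every standardized effect size and note whether the signs agree.

These recommendations have a narrow empirical base. They do not establish cosine as the best kernel for fine atlases, human scans or maps of gradient topography.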